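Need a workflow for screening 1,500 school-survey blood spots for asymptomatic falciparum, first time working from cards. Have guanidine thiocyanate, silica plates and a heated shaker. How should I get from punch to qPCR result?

I'd use hot guanidine lysis, silica binding and varATS qPCR, a multicopy target suited to low densities. Pilot it first on spots at 100, 10, 2 and 1 parasites/µL.

1. Put one 6 mm punch per child into a deep-well plate, punching clean card between samples. Include scattered blanks, negative blood and a weak positive on each plate (about 18 plates).
2. In a fume hood, add 400 µL of 3 M guanidine thiocyanate, 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, pH 6.0 to 6.5. Seal and shake at 65 °C for an hour. Only start plates you can finish that day, as overnight hot lysis can leave scarce parasite DNA undetectable.
3. Spin, transfer the liquid and bind to the silica straight away.
4. Wash with 500 µL of the same buffer, then twice with 70% ethanol. Spin dry for five minutes, since ethanol inhibits PCR.
5. Elute in 50 µL of warm 10 mM Tris pH 8.
6. Run 5 µL in 20 µL reactions for 45 cycles, with standards, no-template wells and a human target to catch failed extractions. If the weak positive fails, distrust that plate's negatives however good the human target looks.
7. Confirm late positives from a fresh punch, and set your rule for discordant results beforehand.

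If prevalence is below about 2%, pooling five eluates saves reagents at some cost in sensitivity. Saponin and Chelex extraction is a cheap fallback, though dirtier.

Keep bleach and acid away from guanidine waste, as they release toxic gas.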